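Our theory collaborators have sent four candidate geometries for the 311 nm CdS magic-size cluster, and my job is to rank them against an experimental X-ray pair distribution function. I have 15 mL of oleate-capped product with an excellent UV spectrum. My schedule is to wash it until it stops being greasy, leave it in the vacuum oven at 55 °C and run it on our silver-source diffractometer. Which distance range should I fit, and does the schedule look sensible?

Concentrate on 5–17 Å, where the cluster's two isomers mainly differ, but change two things before collecting data.

First, go back to the precursor and build the clusters with phenylacetate. However good the crude spectrum looks, an oleate product can acquire regular quantum dots during washing. Their signal would tilt your ranking toward the largest, most crystalline candidate. Retune the synthesis for the new precursor, end the heating before dots appear, and incubate cold until the band reaches a plateau.

Second, skip the oven. Around 50 °C is enough to turn your powder into the 322 nm isomer. Pump it dry briefly, keep it cool and measure soon, watching the temperature inside the enclosure.

Nobody has established why phenylacetate helps, and not every lab finds the same thing. Let a pilot portion decide: follow its spectrum through minimal washing and drying, and reject any workup that moves the peak or adds redder absorption. Check the main sample again after exposure. Before ranking models, look for an unsplit feature near 8 Å and no sharp structure beyond about 20 Å.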